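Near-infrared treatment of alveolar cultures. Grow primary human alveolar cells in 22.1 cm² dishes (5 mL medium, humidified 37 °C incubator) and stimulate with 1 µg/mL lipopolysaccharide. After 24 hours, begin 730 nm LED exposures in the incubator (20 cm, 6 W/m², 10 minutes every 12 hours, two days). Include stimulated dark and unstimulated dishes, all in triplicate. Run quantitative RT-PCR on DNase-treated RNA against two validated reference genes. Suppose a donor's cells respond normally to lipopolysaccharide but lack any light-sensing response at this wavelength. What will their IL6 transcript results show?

Lipopolysaccharide signals through TLR4 and NF-κB to increase IL6 transcription, and quantitative RT-PCR reports that transcript relative to the reference genes. Light can alter the result only if it is absorbed, either by a molecule that triggers a cellular response or as heat. This donor lacks the first route, which leaves the question of whether the lamp warms the cultures enough to matter.

At 6 W/m², a 22.1 cm² dish receives about 13 mW, or 8 J in ten minutes. Warming 5 mL of medium by one degree takes about 21 J, so even complete absorption with no heat loss would raise its temperature by only about 0.4 °C. In practice, clear plastic, a cell monolayer and roughly 2 mm of medium absorb very little at 730 nm, and the dish continually sheds heat to the incubator. The actual rise should be a small fraction of that ceiling and will disappear long before the next exposure. That is too slight and brief to shift IL6 appreciably.

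The illuminated, stimulated dishes should therefore show essentially the same IL6 transcript levels as the stimulated dark dishes, with a fold change near 1 and ordinary scatter among triplicates. Both should exceed the unstimulated controls, although induction at about 72 hours may be well below its early peak. For this donor, the result is a normal inflammatory response that the light leaves unchanged.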